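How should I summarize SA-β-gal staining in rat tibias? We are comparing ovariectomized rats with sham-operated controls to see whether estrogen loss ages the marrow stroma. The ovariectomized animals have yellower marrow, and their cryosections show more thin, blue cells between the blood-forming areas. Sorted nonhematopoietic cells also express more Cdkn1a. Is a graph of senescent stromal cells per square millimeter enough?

That graph could credit stroma with signal from adipocytes, whose thin rims resemble stromal cells. Sorting loses most mature adipocytes, so Cdkn1a cannot settle ownership.

Pair SA-β-gal with perilipin and a rat-validated LepR antibody. Count adipocytes and perilipin-negative, LepR-positive stroma separately per area, then divide blue cells by total cells within each type for each rat. More adipocytes at an unchanged rate means altered composition. Stromal senescence requires at least a stromal rate above sham. Adipocytes dominate this signal in repeatedly injured mouse marrow, but ovariectomized rats need their own measurement.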